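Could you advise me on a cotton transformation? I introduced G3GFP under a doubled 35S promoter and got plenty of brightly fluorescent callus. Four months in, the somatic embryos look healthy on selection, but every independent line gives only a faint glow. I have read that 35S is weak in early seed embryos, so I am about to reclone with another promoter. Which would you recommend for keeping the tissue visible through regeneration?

Bright callus followed by faint embryos can arise from the fluorescent protein itself. G3GFP pales as cotton cells differentiate, for unknown reasons, whereas sfGFP and Clover remain bright with the same vector and promoter. Weak 35S activity in early zygotic embryos is a poor guide here, since doubled 35S can give strong signal in four-month somatic embryos. Changing promoters could cost you months without helping.

Keep the promoter and swap in Clover or sfGFP. Regenerate several independent lines beside G3GFP and empty-vector controls. Photograph callus, embryos of matching stage and young organs at one set of camera and illumination settings. Subtract the empty-vector signal, then divide G3GFP brightness by that of the replacement.

A ratio that falls after differentiation across lines points to the variant. Return to the promoter or tissue if both proteins fade. This comparison is worth doing because the ranking rests on a single cultivar.

Meanwhile, keep your faint embryos and test them by PCR and western blot. They may well be transformed and expressing.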